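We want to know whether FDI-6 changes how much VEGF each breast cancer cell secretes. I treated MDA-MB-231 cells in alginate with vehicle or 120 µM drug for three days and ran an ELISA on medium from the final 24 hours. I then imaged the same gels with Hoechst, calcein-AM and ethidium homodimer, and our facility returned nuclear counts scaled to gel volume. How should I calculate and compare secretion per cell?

Rebuild the denominator before you divide. At high doses, FDI-6 can leave cells with no visible nucleus, often without making them ethidium-positive. If half go uncounted, apparent secretion per cell doubles. Nuclear fragments bias the count the other way, and you cannot rely on the errors cancelling. Evidence for the size of this effect is narrow, so measure it in your line.

1. Segment calcein bodies without using nuclei as seeds, and keep thin, protruding ones. Tally ethidium-positive cells too.
2. Map the DNA onto those bodies, and calculate the fractions of all cells with fragmented or undetectable nuclei.
3. Confirm the counts by blinded manual scoring in both groups. Report inseparable colonies separately. If they are common, a per-cell rate will be unreliable.
4. For each gel, divide the VEGF mass released in 24 hours by the whole-gel number of calcein-positive, ethidium-negative cells, including those lacking Hoechst signal.

Compare these rates with gels as replicates, and show both nuclear fractions alongside them, since the treated rate may average over very different cell states.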